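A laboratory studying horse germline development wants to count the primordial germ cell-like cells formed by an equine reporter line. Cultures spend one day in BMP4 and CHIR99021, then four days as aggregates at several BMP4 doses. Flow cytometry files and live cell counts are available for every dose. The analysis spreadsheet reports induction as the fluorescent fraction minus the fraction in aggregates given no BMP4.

Write the measured fraction at aggregate dose d as approximately F(d) = b + p(d), where b is background and p is true induction. Subtracting F(0) leaves p(d) − p(0), which equals induction only if p(0) vanishes. Earlier BMP4 and WNT stimulation removes that guarantee, and further BMP4 can be suppressive, making p(0) the maximum.

Therefore, set gates and estimate b using undifferentiated and reporter-free cells. Compare F(d) − b, and its product with live cells per aggregate, at every dose, including a fully replicated zero. Evidence for suppression is slight and comes from rhinoceros, so test each horse clone.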